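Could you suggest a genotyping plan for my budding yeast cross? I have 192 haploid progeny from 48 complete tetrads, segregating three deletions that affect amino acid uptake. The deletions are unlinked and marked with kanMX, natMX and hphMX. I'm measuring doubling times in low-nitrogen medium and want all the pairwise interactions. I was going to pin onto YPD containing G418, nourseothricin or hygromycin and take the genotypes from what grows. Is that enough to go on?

Yes, score them on plates. The time to distrust plate genotypes is when a deletion is followed through dsdAMX and growth on D-serine. Those calls can be wrong much more often than antibiotic calls, even with good controls and normal ratios, so that locus needs molecular confirmation in every strain. Your three markers are all antibiotic resistances, scored on rich medium. The low-nitrogen medium only enters when you measure growth, so there is no reason to plan PCR on all 192.

Here is how I would run it.

1. Array the progeny with both parents, making sure each drug plate has a known resistant and a known sensitive strain. Pin from the same stocks you will use for doubling times.
2. Pin onto the three drugs and onto plain YPD. The plain plate lets you tell a failed transfer from sensitivity.
3. Incubate at 30 °C for about two days, photograph the plates, and score against the controls. Restreak any ambiguous spot and test a single colony.
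4. Confirm that each marker segregates 2:2 within tetrads, and look again at any tetrad that doesn't. You should have roughly 24 strains in each of the eight classes, with ordinary sampling scatter.
5. Do the routine PCR spot-check on about 30 strains covering those classes. Only a confirmed error would justify typing a locus in everyone. A clean result bounds the error rate below roughly 3/30, or 10%, at 95% confidence, so it mainly guards against gross problems such as mislabeled plates.
6. Save the plate scores, spot-check results and final genotypes separately, entering anything unresolved as missing.
7. Convert doubling times to growth rates, and fit log growth rate against the three genotypes and their pairwise products, with a term for assay batch. The product terms measure departures from multiplicative effects.

You can start pinning as soon as the plates are ready.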